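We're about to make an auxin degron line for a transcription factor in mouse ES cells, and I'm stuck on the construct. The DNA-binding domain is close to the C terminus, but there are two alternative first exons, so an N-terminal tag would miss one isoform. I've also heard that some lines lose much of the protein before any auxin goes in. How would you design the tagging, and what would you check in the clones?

I'd tag the C terminus, which catches both isoforms provided they share the last coding exon. A nearby DNA-binding domain often tolerates this with a flexible glycine-serine linker of 10 to 20 residues. Keep the tag small, such as mini-AID plus HA, cut near the stop codon, and use 500 to 800 bp homology arms in a donor that can't be recut. Preserve the native 3' UTR.

The loss before auxin mostly comes from wild-type OsTIR1, so use the AID2 system, with OsTIR1(F74G) at Rosa26 or TIGRE and 1 µM 5-Ph-IAA. Tagging first and adding TIR1 second lets you distinguish destabilisation by the tag from leaky degradation.

Keep two or three homozygous clones, confirmed by PCR from outside the arms and sequencing, and check karyotype and pluripotency markers. Blot untreated clones beside parental cells with an antibody against the factor itself, looking for normal amounts of both isoforms and no untagged band. Then compare ChIP-qPCR and expression at a few known targets, which tests whether the tag impairs function. Finally, run a time course from 30 minutes to 24 hours, expecting most protein to go within an hour or two.

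If the tag disrupts binding, move it to a poorly conserved, disordered stretch in a shared exon. If leakiness persists, switch to dTAG.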